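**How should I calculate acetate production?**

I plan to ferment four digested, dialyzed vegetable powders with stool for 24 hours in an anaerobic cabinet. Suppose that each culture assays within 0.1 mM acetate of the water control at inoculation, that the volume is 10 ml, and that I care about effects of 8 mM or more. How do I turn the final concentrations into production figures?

**Best answer**

Oxygen is the usual fear, but your cabinet deals with that. You are assigning a total to a single process, which exaggerates it whenever something uncounted also contributes. Scoring rehydration as drink minus urine, for instance, counts water lost in stool as retained.

In fermentations, the uncounted part can be acid that survives dialysis and enters with the food. It inflates apparent production by exactly the starting gap between food and control. Your gap is at most 0.1 mM, about one percent of the smallest effect you care about.

Ordinary endpoint subtraction is therefore adequate. Take the water control's mean 24-hour acetate from each powder's mean, and report the difference, with its uncertainty across replicates, as net production due to that powder.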